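It is easy to conclude that axons have given way to surrounding space when diffusion MRI is related only to how widely brain fibres splay. Splayed regions also tend to be poorer in myelin, which alters the signal too. Any measure with two inputs can be misattributed when only one is examined.

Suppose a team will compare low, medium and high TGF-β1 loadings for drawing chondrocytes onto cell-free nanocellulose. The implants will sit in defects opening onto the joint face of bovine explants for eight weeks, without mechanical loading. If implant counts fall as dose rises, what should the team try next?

Relating count to dose alone likewise ignores whatever else changes with dose, and the slope absorbs its effect. The count is the MRI signal of this case, and the state of the cartilage surface is its myelin. Chondrocytes apparently escape as that surface erodes, and TGF-β1 can protect it. The most protective dose could be rejected as the worst attractant.

The pattern is not consistent between labs, so the team should look for it before reformulating. They should grade erosion blind in every counted section, from 0 (smooth) to 3 (fully lost), and compare doses at similar grades. Because treatment itself affects erosion, unlike the observational MRI case, the unadjusted comparison belongs in the report too. A dose with fewer cells and smoother cartilage should remain a candidate.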